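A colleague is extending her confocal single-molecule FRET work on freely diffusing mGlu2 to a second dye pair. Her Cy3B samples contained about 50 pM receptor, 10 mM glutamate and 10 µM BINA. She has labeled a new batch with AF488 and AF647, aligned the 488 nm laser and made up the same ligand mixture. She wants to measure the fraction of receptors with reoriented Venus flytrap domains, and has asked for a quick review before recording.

The excitation has moved to 488 nm, where BINA adds fluorescent background. At 10 µM it outnumbers the receptor 200,000-fold and can hide bursts that no subtraction will restore. She should remake the mixture with 1 µM BINA and keep the 10 mM glutamate, which should leave bursts distinguishable and reorientation complete. The background evidence is qualitative and comes from one setup, so she should record protein-free blanks with and without BINA. She can confirm saturation by comparing both doses on a Cy3B reorientation sensor.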